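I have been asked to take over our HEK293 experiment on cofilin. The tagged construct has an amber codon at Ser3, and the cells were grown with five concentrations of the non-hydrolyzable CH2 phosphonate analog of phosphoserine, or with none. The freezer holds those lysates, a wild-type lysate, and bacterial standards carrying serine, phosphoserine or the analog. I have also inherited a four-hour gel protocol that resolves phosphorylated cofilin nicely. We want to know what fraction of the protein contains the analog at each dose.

I should use a short Phos-tag run, let serine and phosphoserine co-migrate, and score the high band. The phosphonate's higher second pKa tempts me to predict weak binding and an intermediate band that needs all four hours. Yet analog protein can run far above both other forms, and a long run can spread its band until I undercount it.

I will start with an 8% gel at 25 mA for 100–120 minutes, with all three standards beside the lysates. I want the shortest time that gives a compact, well-separated analog band, so smearing means cutting the time first.

After blotting the whole resolving gel, I will find the band that matches the analog standard and is missing from untreated cells. Incorporation at each dose is upper / (upper + lower), and I expect some lower band to remain.

Evidence for this band order is narrow, so my standards must settle it for cofilin. The wild-type lysate will reveal native phosphorylation, and ordinary SDS-PAGE should merge the bands. Finally, I will request tandem mass spectrometry, searching for analog, phosphoserine, serine and glutamine.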